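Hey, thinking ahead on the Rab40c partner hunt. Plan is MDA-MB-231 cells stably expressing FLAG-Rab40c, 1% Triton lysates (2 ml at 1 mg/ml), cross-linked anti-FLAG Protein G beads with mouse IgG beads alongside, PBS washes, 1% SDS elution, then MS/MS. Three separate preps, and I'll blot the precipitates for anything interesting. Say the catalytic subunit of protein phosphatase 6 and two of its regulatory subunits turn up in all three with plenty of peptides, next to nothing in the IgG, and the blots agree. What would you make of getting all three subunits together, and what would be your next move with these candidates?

If I imagine this hit eventually proving wrong despite clean controls, where would the error have entered? Mouse IgG tests sticking to beads and generic antibody, but cannot reveal something recognised by anti-FLAG itself. One cross-reacting subunit could bring the other two along, and the blots would agree. That would require the antibody to capture PP6 efficiently without any bait. It is possible, but the familiar FLAG contaminants are proteins such as PRMT5 and MEP50, and I have no particular reason to expect PP6. Anti-FLAG on parental lysate would settle it cheaply.

The other step those controls cannot see is expression of the bait. Excess tagged Rab40c could populate a weak interaction, or meet PP6 only after lysis. To make the result wholly false, though, it would have to create reproducible binding to one particular complex that survives detergent and washing. FLAG is small, and overexpression more readily explains chaperones or an exaggerated amount of a real partner. I would distrust the apparent stoichiometry more than the identity.

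PP6 normally assembles from a catalytic subunit, a SAPS-domain subunit and an ankyrin-repeat subunit. Recovering three components therefore makes biological sense, especially if they represent one of each. It could all result from a single contact, so I would not infer three direct partners.

My reading would be that Rab40c associates with an assembled PP6 complex, and that this is a strong candidate to pursue. I would next do endogenous and reciprocal co-immunoprecipitations, with the parental anti-FLAG control alongside, then deplete each regulatory subunit to find which bridges the interaction. Because Rab40c has a SOCS box that recruits Cullin 5, I would also compare subunit abundance, turnover and ubiquitylation after Rab40c loss and rescue with wild-type or SOCS-box mutant protein. That would help distinguish a ubiquitylation substrate from a partner that Rab40c positions or is regulated by.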